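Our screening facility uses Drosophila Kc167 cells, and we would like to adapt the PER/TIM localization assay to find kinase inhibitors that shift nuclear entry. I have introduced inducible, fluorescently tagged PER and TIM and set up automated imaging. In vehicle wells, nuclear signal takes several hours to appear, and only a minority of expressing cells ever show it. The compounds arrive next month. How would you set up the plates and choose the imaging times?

First, compare vehicle-treated cells co-transfected with constitutive, full-length Drosophila importin α1 against cells given empty vector. TIM uses this importin to carry PER into the nucleus. Some S2 sublines appear to have too little, producing late, partial entry like yours. That evidence is modest and may not extend to Kc167 cells, so run the pilot and blot for the endogenous protein.

Image at 0, 1, 2, 3, 4, 6 and 8 hours after induction. Score at least 100 cells per condition blind, counting uniform and nuclear cells separately. If importin makes entry earlier or more complete, transport capacity is limiting, and screening as you are could miss compounds that affect earlier regulatory steps.

In that case, screen with a fixed importin dose, imaging during both the rise and the plateau. Retain matched unsupplemented wells, since a surplus might hide weak effects. If importin is expressed but changes nothing, check the tags and induction instead.

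Importin supply does not seem to limit period in flies, so validate hits in pacemaker neurons before calling them clock modifiers.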